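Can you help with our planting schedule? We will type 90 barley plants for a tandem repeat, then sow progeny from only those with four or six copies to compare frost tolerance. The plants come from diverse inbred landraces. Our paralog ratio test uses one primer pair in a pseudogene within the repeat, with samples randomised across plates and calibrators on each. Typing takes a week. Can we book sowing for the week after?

Plate effects would be most people's concern, but your randomisation and calibrators deal with those.

The schedule is vulnerable because an irreversible choice rests on one route for detecting varied sequences. Anything that route handles badly stays missing, however much data you collect. In bacteria with extreme GC content, assemblies begun from short reads can lack real gene clusters despite deep coverage, possibly through library bias or collapsed repeats. Independently assembled long reads can recover them.

For you, the missing piece would be a repeat with a variant under a primer. In human pseudogene tests this hides one whole copy. Your inbreds would probably carry it on both chromosomes, so a six could read as a clean four and be sown in the wrong group, blurring any frost effect. That is only a suspicion in barley, but it is cheaper to test before sowing.

Leave time for confirmation, because one primer pair counts only the copies it amplifies, and rerunning it cannot show what it misses. List each four as "4 detected, more not excluded". Then run two further ratio tests with non-overlapping primer sites and different reference loci, preferably in functional genes, including plants with flawless calls. Investigate any that read lower in one assay, and book sowing for when the markers agree.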